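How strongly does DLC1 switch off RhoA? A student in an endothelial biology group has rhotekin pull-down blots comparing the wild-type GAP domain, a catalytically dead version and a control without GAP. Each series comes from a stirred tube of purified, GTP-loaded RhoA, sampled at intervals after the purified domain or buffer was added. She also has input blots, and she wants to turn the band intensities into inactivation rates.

Most people would fit a decay to the bands, and that is correct. Bulk readings mislead when local inhibition is hidden by active Rho elsewhere, as can happen at the basal membrane of endothelial cells. A stirred solution has no separate pools, so every aliquot represents the whole.

Well below enzyme saturation, active RhoA, A, obeys dA/dt = −kA, giving A(t)/A(0) = exp(−kt). Divide each pull-down band by its input, normalize to time zero and fit k. Subtract the buffer control's k to obtain the contribution of each domain, comparing them at equal concentration.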